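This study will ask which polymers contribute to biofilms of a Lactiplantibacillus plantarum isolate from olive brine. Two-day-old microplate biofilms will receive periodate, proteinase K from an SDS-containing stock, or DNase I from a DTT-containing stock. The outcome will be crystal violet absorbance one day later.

Each treatment will be compared with its complete buffer, because Tris alone would confound enzymes with additives. Changes will be analysed in both directions. In two-day-old Tetragenococcus halophilus biofilms grown in 6% salt, this DNase preparation lowers staining, while periodate and protease with SDS raise it. That pattern is not established for our isolate.

Since absorbance depends on dye uptake as well as retained material, an increase will establish neither added biofilm nor a missing polymer. Decreases against matched controls will be taken, as usual, to indicate that the targeted polymer contributes.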